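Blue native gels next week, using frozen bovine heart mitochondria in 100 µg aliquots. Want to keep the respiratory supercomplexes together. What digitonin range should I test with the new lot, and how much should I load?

Test 2, 4, 6 and 8 g digitonin per g protein, loading 50 µg of starting protein per lane. Expect 4 to 6 g/g to work best.

1. Thaw and pellet four aliquots. Resuspend in cold sample buffer containing 4, 8, 12 or 16 µl of 5% digitonin, each in 40 µl total.
2. Leave on ice for 20 minutes, then clear at 20,000 g for 20 minutes at 4 °C.
3. Add Coomassie G-250 at a quarter of the detergent mass and run half of each on a 3 to 12% gel. For blots, 10 to 20 µg is enough.

Choose the lowest ratio that extracts well and gives sharp supercomplexes. If the stock is cloudy, heat it to 95 °C and cool before use.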